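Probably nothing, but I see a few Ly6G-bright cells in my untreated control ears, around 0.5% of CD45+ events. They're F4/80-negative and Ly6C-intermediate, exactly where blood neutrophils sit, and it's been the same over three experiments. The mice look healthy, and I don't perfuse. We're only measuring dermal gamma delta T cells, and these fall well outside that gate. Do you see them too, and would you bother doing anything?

I wouldn't do anything. A few neutrophils are expected in untreated ears, and 0.5% of CD45+ events is unremarkable. Without perfusion, most are probably just blood cells caught in the dermal vessels.

The level is steady, the mice are healthy and the cells fall outside your gamma delta gate, so there's no reason to start perfusing or change the panel.

Keep that figure as your baseline, since it makes a handy check on each control. If one ear jumps well above it, look for scratching, fight wounds or an irritated ear tag, because local inflammation can shift your dermal gamma delta T cells too.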